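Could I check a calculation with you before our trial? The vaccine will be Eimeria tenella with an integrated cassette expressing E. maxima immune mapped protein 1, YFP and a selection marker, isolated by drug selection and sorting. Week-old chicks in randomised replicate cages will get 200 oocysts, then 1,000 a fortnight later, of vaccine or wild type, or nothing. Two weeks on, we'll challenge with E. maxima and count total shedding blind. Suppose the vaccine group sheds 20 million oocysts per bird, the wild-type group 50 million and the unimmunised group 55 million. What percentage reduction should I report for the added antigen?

I'd report 60%, which is (50 − 20)/50. Wild type is the right comparator because those birds also get E. tenella, but without the cassette. Comparing with unimmunised birds gives about 64%, which describes the whole vaccine.

I do wonder whether the cassette changes how well the parasite multiplies, since equal doses might then give unequal exposure. But how much could that contribute? Two rounds of wild-type infection only take shedding from 55 to 50 million, about 9%, which fits the poor cross-protection between these species. To reach 20 million through exposure alone, the transgenic line would have to be vastly more stimulating than its parent. An insertion is more likely to be neutral or to cost some fitness, and poorer growth would deliver less antigen and, if anything, shrink the benefit. So that doesn't change my reading.

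I'd write "a 60% reduction in E. maxima oocyst shedding relative to wild-type E. tenella immunisation", and give a confidence interval calculated with the cage as the experimental unit.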